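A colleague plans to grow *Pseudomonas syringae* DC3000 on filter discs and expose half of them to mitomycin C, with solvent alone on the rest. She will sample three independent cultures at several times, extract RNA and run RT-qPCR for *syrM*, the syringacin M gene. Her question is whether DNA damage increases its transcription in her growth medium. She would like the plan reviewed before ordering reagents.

The design suits the question. Mitomycin C can mislead when it is used to decide whether syringacin M affects competition. In disc co-cultures of DC3000 with pv. lachrymans-8, induction can fail to reveal suppression that appears after drying and regrowth. A competition experiment would therefore need that treatment and a mixture containing the deletion mutant.

Here the endpoint is RNA abundance. Mitomycin C does raise *syrM* transcript levels, and measuring that response does not depend on the protein reaching or inhibiting another cell. Drying would only add a second stress and kill much of the population she wants to sample.

She should harvest treated and solvent discs at matched times, stabilise the RNA promptly, and remove genomic DNA. Controls without reverse transcriptase and reference genes that remain stable under mitomycin C are also needed. If primer efficiencies are close to 100%, she can express induction as 2^(−ΔΔCt), treating each independent culture as one replicate.

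I recommend ordering the reagents, running the experiment as written, and reporting the outcome as a change in transcript level.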